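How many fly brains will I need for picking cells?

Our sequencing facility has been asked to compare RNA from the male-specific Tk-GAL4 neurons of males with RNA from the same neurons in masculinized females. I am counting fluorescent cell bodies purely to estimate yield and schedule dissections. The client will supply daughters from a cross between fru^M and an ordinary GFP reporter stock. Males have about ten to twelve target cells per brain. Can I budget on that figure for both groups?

You cannot with that cross. The daughters will be fru^M/+, and such females develop an incomplete set of these neurons. Extra dissections would make up the yield, but you would still be comparing part of a population with a whole one.

Ask the client to breed the fru^4-40 deficiency into the reporter stock and send fru^M/fru^4-40 females, which have the male cell number. Both kinds of female carry one FruM-producing copy, so copy number is no guarantee of equivalent material. Request fru^M/fru^4-40 males as the matched comparison, with +/+ and +/fru^4-40 males to reveal effects of the alleles themselves.

Ask how the label is restricted, too. The fru^FLP knock-in partly reduces fru function, so Otd-nls:FLPo is the safer choice.

Before scheduling, count cells per hemibrain in a small fixed batch of each genotype. Confirm their identity by projections and FruM staining, and note weakly fluorescent cells that picking might miss. If fru^M/+ females must be included, measure their shortfall in this pilot and give them separate tubes and libraries.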